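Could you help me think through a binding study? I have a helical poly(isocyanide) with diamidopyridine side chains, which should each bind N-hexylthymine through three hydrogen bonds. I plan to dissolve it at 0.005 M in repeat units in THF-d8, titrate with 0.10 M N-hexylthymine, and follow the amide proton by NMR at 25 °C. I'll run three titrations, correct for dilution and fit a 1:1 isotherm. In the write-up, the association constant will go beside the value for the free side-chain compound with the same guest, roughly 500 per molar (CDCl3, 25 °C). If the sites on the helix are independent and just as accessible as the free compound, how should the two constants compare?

Let's sit on one diamidopyridine site and see what comes past. In CDCl3, our two amide NH groups meet a solvent that barely accepts hydrogen bonds, so an arriving thymine has little to displace. In THF-d8, we are surrounded by roughly 12 M ether oxygen, a good acceptor. Our NH groups spend most of their time bonded to solvent, and so does the thymine's imide NH. To form the complex, we must give up all three of those contacts.

How much does that matter? At 25 °C, a penalty of only about 6 kJ/mol lowers the constant tenfold, which is just 2 kJ/mol per NH. THF can readily impose that much or more. As a rough estimate, we should expect 500 per molar to fall to somewhere between a few and a few tens per molar, even with perfectly accessible, independent sites.

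Now let's follow the site through the titration. If the constant is 10 per molar, one equivalent of guest occupies only about 4% of the sites. Even after adding an equal volume of the 0.10 M stock, we have 0.05 M guest and about one-third occupancy. The amide signal, already moved downfield by THF, will give a shallow curve in which the constant and limiting shift are hard to separate. Correcting for dilution won't recover the missing plateau.

So we should expect the polymer's constant to come out well below 500 per molar, probably by one to two orders of magnitude, and that gap would not be evidence of crowding or negative cooperativity on the helix. We need to titrate the free side-chain compound in equally dry THF-d8 at 25 °C, using a more concentrated guest stock for both hosts as solubility allows. Alternatively, we can measure the polymer in CDCl3 if it dissolves. Only in the same solvent should the per-site constants match.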